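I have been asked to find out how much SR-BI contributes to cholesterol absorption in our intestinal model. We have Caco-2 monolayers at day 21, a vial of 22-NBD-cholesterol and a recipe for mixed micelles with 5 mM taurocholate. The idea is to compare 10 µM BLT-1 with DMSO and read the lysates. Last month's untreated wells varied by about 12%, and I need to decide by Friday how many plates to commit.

I should order 21-methylpyrenyl-cholesterol and pilot both probes before counting plates. In these micelles, I expect BLT-1 to leave NBD at roughly the vehicle level while removing 60% or more of pyrene uptake. No number of wells can recover an effect that my tracer misses.

First I will give each probe at 5 µM for three hours, in lipid mixtures with 2 or 5 mM taurocholate. A carrier-dependent tracer should rise steeply once micelles form, around tenfold, whereas a small rise suggests bypass. Then I will test BLT-1, wash with 2 mM taurocholate, lyse in 0.5% SDS and read against standards in lysate (pyrene 330/400 nm, NBD 470/530 nm). The responsive probe's effect and variance will set my replicates.

If only pyrene falls, that supports specific inhibition. If both fall, I will see whether that persists without SR-BI. If neither does, I will check the inhibitor and receptor expression.

I cannot yet call NBD a passive control. Results vary between labs, and its uptake can drop with high-dose ezetimibe in Caco-2 or SR-BI deletion in mouse macrophages. I will try ezetimibe and knockdown of SR-BI or NPC1L1 in our cells first.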